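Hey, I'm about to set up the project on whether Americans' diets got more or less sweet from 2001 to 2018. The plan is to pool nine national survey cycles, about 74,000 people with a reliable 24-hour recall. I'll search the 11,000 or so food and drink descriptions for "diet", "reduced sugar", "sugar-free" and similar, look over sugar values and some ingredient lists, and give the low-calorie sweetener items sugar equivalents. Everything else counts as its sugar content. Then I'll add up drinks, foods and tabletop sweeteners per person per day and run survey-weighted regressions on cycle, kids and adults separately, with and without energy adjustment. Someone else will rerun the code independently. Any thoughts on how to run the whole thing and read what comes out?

Let's start with what the food descriptions were built for. They assign nutrients to reported foods, so our search relies on sweetener use being visible in the name. That works well for diet drinks and tabletop packets, which supply most low-calorie sweetness. It works less well for bread, yogurt and sauces, where a generic code can hide sucralose or stevia.

If those hidden uses grew, we could mistake substitution for falling sweetness, so let's size that roughly. Total sugar runs around 100 to 140 g a day, and one diet soda adds about 40 g of equivalents. A missed yogurt might hide 10 g, and bread or sauce only a gram or two. If an extra tenth of the population ate such a yogurt daily, we would miss 1 g per person. To fake a 10 g decline, everyone would need an extra one every day. That is implausible, especially as our sugar and ingredient checks should catch the larger cases. The gap matters for counting sweetener users or interpreting a tiny foods-only trend, but much less for total sweetness.

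We also rely on codes meaning the same thing over time. Using each cycle's own nutrient values and one classification rule handles most of that, and we can inspect heavily consumed items for jumps when codes change.

So we can go ahead as planned. We use day-one dietary weights divided by nine, with strata and sampling units, and plot cycle means before fitting a slope. We assign equivalents from matched regular products, then rerun with lower and higher values and with ambiguous foods counted as sweetened. Unadjusted results tell us about sweetness consumed, while energy-adjusted results tell us about sweetness at a given calorie intake. A sustained change of around 10 g a day or more, particularly in drinks, can be read as a real change in reported dietary sweetness.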